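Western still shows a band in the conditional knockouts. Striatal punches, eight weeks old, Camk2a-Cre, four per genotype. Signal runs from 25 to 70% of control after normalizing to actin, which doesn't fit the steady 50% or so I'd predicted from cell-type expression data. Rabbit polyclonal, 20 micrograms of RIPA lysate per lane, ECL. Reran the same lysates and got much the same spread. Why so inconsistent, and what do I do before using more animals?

My best bet is variation in the punches. Getting the same spread on a rerun points to the samples rather than the transfer, assuming the same mice stayed high. A residual band is expected, since glia, unrecombined neurons and many incoming axons keep the protein.

1. The punches may contain different tissue. A small shift brings in white matter, cortex or pallidum, changing the share of deleted cells. Blot your lysates for DARPP-32 and MBP. If high residual signal tracks low DARPP-32 or high MBP, take future punches from a fixed level in a brain matrix and photograph each slice.
2. Deletion may differ between mice. Camk2a-Cre can be patchy in striatum, and germline recombination can produce flox/null animals with lower levels. Test stored ear DNA for Cre and the deleted allele, including controls. A strong deleted band there suggests germline deletion, so exclude those mice and pass Cre through females. On leftover striatum, genomic qPCR for the floxed exon measures recombination directly.
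3. The quantification may be reproducibly wrong. Actin often saturates at 20 micrograms with ECL, hiding loading differences. Run 2.5, 5, 10 and 20 micrograms of pooled control, choose a load in the linear range, and normalize to total protein.
4. The polyclonal may detect another protein at the same size. Check with an antibody against a different epitope, ideally within the deleted region, or with knockout cell lysate.

Start with the ear PCR and one blot carrying the dilution series, total protein stain and tissue markers. Also look at your four controls. If they scatter similarly, suspect dissection or measurement, whereas tight controls favor variable deletion.

If it's still unclear, use any fixed sections for target staining or exon-specific in situ hybridization alongside DARPP-32. I wouldn't treat 50% as the benchmark, since cell-type RNA data miss protein arriving in axons, including cortical terminals that also lose the gene. If your prediction counted on signal from spared cholinergic interneurons, add a ChAT co-stain, because the BAC Camk2a-iCre line recombines in most of them (other lines may differ). That would lower the expected residual, though it wouldn't by itself explain the spread.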